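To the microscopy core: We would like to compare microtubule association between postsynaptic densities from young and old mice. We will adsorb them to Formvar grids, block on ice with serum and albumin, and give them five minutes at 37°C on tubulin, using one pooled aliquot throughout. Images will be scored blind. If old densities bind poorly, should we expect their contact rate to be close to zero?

Thanks for the outline. Variation between tubulin batches would be most people's concern, but your single aliquot removes it. I would look at the solid underneath the reaction, since any extensive surface offers enough feeble contacts to become a binding partner itself. In pull-down assays, some inhibitors called molecular tweezers cling to the beads, and real inhibition goes unseen.

Your film could similarly hide a real loss of binding, by holding microtubules against old and young densities alike. The old ones may score well above zero.

Formvar that has been blocked only in the cold can still catch microtubules once it reaches 37°C. Please reblock at that temperature for 15 minutes, in 10% goat serum with protease inhibitors at 1:100, and rinse before the tubulin. Send us sample-free grids treated identically, which should be almost clear, and grids with size-matched latex beads to establish your baseline.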